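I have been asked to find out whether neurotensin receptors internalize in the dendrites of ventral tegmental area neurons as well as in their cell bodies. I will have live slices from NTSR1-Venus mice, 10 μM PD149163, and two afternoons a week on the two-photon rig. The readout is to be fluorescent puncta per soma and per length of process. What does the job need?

My instinct is to look for a smooth dendrite turning spotty, but these slices have puncta from the outset. A spotty dendrite after treatment tells me little unless I counted it beforehand. Above all, then, I need a starting stack for every slice, with somata and processes tallied separately.

For preparation, I'll first try keeping slices in the antagonist SR48692 at 1 μM until they go under the objective. Peptide released by cutting might explain some early puncta, although I should expect puncta even with the blocker. At my agonist dose, both compartments will still respond.

On the rig, I'll image in drug-free solution, add PD149163, and revisit the same volume at 15, 30, 45 and 60 minutes, subtracting the starting counts. Untreated and antagonist-only slices get the same schedule.

I can't assume pretreatment helps, so I'll split each early animal's slices between antagonist and plain recovery, stimulate both, and count coded files. A consistently bigger rise, or a lower start with an equally quick and large rise, means I keep it. Anything else means plain recovery.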